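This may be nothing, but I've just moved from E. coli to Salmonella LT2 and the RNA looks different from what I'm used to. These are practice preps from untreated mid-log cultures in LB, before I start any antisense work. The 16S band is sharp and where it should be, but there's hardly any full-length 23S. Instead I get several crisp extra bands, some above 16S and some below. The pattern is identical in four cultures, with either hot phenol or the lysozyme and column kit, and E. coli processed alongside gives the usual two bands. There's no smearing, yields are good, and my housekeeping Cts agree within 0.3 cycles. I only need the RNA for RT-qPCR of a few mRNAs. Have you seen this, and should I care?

This is normal for Salmonella LT2, and your RNA is fine for RT-qPCR.

Its 23S rRNA genes carry short intervening sequences that RNase III cuts out during maturation. The pieces are never rejoined. They hold together in a fully functional ribosome, but separate when you extract and denature the RNA. There are two insertion sites, and the seven operons differ in which they carry, so you get several crisp fragments on either side of 16S and almost no full-length 23S. Standard lab E. coli lacks these insertions, hence its usual two bands.

Degradation during the prep would tend to smear, affect 16S too, and vary between samples. Your identical pattern across two methods is just what natural processing gives, so carry on with whichever prep you prefer, with the usual DNase treatment and no-RT controls.

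The one practical consequence is that the 23S:16S ratio and RIN are misleading in this strain, so judge quality by a sharp 16S band and low background between bands. Keep an image of one of these gels as your reference for the antisense work, and if you ever send samples to a core, mention the fragmented 23S so they don't reject good RNA.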